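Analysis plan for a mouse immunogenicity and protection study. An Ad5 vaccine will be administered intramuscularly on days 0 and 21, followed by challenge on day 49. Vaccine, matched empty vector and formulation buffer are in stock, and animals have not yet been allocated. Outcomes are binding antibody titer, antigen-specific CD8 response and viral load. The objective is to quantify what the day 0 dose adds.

The primary comparator will receive buffer on day 0 and vaccine on day 21. Empty vector cannot fill this role, because Ad5 pre-exposure generally suppresses murine antibody and CD8 responses to the encoded antigen and would tend to exaggerate the first dose's value.

Mice will be randomized to two vaccinations (A), that comparator (B), empty vector before vaccination (C), or buffer throughout (D, the challenge reference). Dosing, route and schedule will be matched.

Using group means on the log scale, we will estimate total priming as A − B and divide it into a vector component, C − B, and an antigen component, A − C.

Reports from other laboratories are not uniform, and antibody enhancement occurs with some fiber-displayed epitopes and Friend virus antigens. The analyst must therefore establish the direction of C − B for each outcome, using two-sided tests and confidence intervals.

We will confirm beforehand that the insert contains a known CD8 epitope, and verify exposure by anti-vector serology. Undetectable virus in both A and C will not count as equivalence.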